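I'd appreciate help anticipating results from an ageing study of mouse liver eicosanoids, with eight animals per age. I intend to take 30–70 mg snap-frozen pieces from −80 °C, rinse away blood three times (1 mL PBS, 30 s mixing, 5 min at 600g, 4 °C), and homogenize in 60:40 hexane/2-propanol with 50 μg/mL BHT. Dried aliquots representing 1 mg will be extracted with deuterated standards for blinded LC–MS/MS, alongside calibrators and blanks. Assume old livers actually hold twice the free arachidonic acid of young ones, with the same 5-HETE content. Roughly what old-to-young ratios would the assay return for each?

Let's follow a frozen piece into the PBS, since the deuterated standards arrive too late to correct anything that happens there. Besides removing blood, could three rinses drain our analytes? Arachidonic acid and 5-HETE strongly favour membranes over protein-free buffer. Some will leave on albumin and on fatty acid binding protein from freeze-damaged cells, but our pieces are roughly 3 to 4 mm across, and proteins diffuse only a few tenths of a millimetre in 20 cold minutes. We'd expect modest, mostly superficial losses. A shared fractional loss cancels, and erasing a twofold difference would require old tissue to retain only half the fraction that young tissue does.

The rinses also thaw the tissue, allowing lipases to release arachidonate from a much larger esterified pool. An equal addition to both ages wouldn't cancel: adding as much as the young liver originally held would turn 2 into 1.5. But we have unhomogenized pieces, briefly at 4 °C, with no added calcium, and we then disrupt them directly in solvent that largely stops the enzymes. Some compression is plausible, but losing the difference is unlikely if they stay cold.

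Then we have air and haem iron, which can make 5-HETE from arachidonate without an enzyme, potentially favouring the old samples with their extra substrate. The unprotected period is short and cold, though, rinsing removes much of the haemoglobin, and BHT is present for homogenization and drying, when the danger is greatest. Hexane/2-propanol doesn't hydrolyse esterified lipids, and the deuterated standards cover later recovery and any extra ion suppression from fattier old livers.

We should therefore expect old-to-young ratios of about 2 for free arachidonic acid, perhaps slightly under, and about 1 for 5-HETE. Absolute amounts may shift more than the ratios, so we'd keep piece sizes and rinse times similar across ages and the PBS ice-cold.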